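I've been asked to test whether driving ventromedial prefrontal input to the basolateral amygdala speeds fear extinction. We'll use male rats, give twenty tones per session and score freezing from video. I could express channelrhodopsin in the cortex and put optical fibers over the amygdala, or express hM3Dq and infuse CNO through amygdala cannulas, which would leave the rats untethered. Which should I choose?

Both routes act on axon endings, but my confidence in hM3Dq comes from what it does to cell bodies. A receptor works through whatever machinery surrounds it, and that differs across a cell, so its effect in one place needn't even have the same sign in another. Gq-coupled receptors can either help or hinder release.

At this very synapse, CNO acting on terminal hM3Dq can cut light-evoked excitatory currents by about a third. Nobody knows why, the slice evidence is thin, and other labs' results are mixed. If it happened in our rats, though, I could report that driving the pathway does nothing for extinction when I had actually weakened it.

I'll take the optical route, validating the stimulation and remembering that it may recruit collaterals.

If tethering proves unworkable, I must measure the direction of the hM3Dq effect before switching. I'd co-express it with channelrhodopsin, wait about six weeks, and cut amygdala slices without the cortical cell bodies. I'd evoke currents of about 100 pA, record five stable minutes, add 10 μM CNO and compare the final five minutes with baseline, using a two-sided test. We would use the cannulas for activation only if those currents grew while channelrhodopsin-only controls stayed flat.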